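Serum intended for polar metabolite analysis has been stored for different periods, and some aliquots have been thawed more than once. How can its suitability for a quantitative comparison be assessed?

The best assessment combines the samples' handling records with a small stability experiment, judged metabolite by metabolite. Serum kept at −80 °C and thawed two or three times is usually usable for many polar metabolites, whereas months at −20 °C or long spells at room temperature are much more doubtful.

First, list storage time, temperature, thaw count and delay before centrifugation for every sample, and compare these across study groups. If all the cases are old and all the controls recent, statistics cannot reliably separate storage from biology, and you need a matched subset or new samples.

If the histories overlap, run these checks:

- Split a fresh serum pool, or ideally serum from three to six donors, and take triplicate aliquots through one, two, three and five thaws, covering your worst case. Refreeze for at least twelve hours between cycles and analyse everything together with labelled internal standards.
- Assess storage time using QCs of similar age or previously measured samples against fresh calibrators. Failing that, plot concentration against storage time within each group, although this is weaker evidence.
- Look for signs of poor handling. High lactate and hypoxanthine with low glucose suggest delayed separation, while falling glutamine with rising glutamate or pyroglutamate suggests degradation. Use these as flags, since disease can alter them too.

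Accept a metabolite if its change stays within about 15% and is well below the difference you hope to detect. For modest, consistent drift, include storage time or thaw count as a covariate. For labile compounds such as glutathione, cysteine and ascorbate, use only matched, suitably preserved aliquots or leave them out.

In the main run, randomise the order and inject a pooled QC every eight to ten samples, aiming for a CV below 15%. Then confirm that the conclusions hold without the worst-handled samples. At the next thaw, work on ice and make the pool and single-use aliquots together, so the assessment doesn't cost another cycle.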